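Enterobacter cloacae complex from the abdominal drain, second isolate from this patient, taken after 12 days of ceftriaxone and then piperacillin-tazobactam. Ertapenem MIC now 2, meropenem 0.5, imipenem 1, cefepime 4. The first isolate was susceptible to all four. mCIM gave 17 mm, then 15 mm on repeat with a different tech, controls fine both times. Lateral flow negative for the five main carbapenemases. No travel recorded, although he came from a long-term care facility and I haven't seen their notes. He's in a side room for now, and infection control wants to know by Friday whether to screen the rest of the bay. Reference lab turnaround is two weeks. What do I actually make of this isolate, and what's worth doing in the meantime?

This is most likely derepressed AmpC with reduced permeability, selected by treatment, which can give borderline mCIM results. However, 15 mm is formally positive, and lateral flow misses IMI/NMC-A, GES and FRI, so report it as carbapenemase unconfirmed and refer both isolates now.

Meanwhile, run carbapenem disks with cloxacillin and boronic acid overnight. Synergy with both supports AmpC, while boronic acid alone suggests a class A carbapenemase. A negative Carba NP adds reassurance.

Keep him isolated and ring the facility about known carriers. Screen the bay if either inquiry raises concern or it remains unresolved on Friday.

If he needs treatment, review drainage and favour extended-infusion meropenem with infection specialist input. Avoid ceftriaxone and piperacillin-tazobactam; cefepime is less dependable at this MIC.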